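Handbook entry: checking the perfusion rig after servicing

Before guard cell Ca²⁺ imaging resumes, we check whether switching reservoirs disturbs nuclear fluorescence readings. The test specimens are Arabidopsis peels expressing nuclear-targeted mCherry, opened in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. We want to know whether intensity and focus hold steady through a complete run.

1. Confirm the reporter. With a nuclear calcium sensor such as NLS-R-GECO1, baseline buffer should lack CaCl₂, because even 20 µM can evoke fluctuations. Here, mCherry does not sense calcium, so that concern does not apply.
2. Fill both reservoirs with ordinary opening buffer, so that only the valve position changes.
3. Image every ten seconds, switching after five minutes and continuing for 45, to mimic a real session.
4. Plot intensity relative to baseline. Jumps at the switch suggest movement, while gradual fading suggests bleaching or drift.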